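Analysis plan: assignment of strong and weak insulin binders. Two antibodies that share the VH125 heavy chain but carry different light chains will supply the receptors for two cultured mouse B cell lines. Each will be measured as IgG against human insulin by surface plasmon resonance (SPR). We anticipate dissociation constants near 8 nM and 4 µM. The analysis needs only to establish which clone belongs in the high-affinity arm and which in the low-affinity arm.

A rushed fit could give the weak clone a falsely precise affinity, because a concentration series designed for its partner would come nowhere near saturating it. Each antibody will therefore have its own range.

The order of the clones can safely be taken from SPR. Reversals are a concern between close nanomolar binders, where the one that seems about twofold weaker as IgG can retain insulin around ten times longer as a B cell receptor. Our expected gap is 500-fold. In this heavy-chain family, nanomolar and micromolar binders keep their order on the chip and on cells, so the standard analysis applies.

1. We will capture each IgG at a similar, modest density and use a nonbinding IgG as the reference. Buffer and temperature will be the same throughout.

2. We will inject insulin at approximately 0.8 to 80 nM for the expected strong binder and 0.1 to 10 µM for the expected weak one. Each series will include buffer blanks and will be run in three independent replicates.

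3. We will subtract reference and blank responses before fitting, since bulk and nonspecific signals can pass for weak binding.

4. For the strong binder, we will fit a global 1:1 kinetic model, examine the residuals and calculate KD = koff/kon.

5. If the weak binder's rates are too fast to resolve, we will fit its plateau responses to R = Rmax × C/(KD + C), where C is the insulin concentration. If there is too little curvature to determine Rmax, we will report a lower bound on KD.

6. We will report each estimate with its spread across replicates, together with the ratio between the clones or a lower bound on that ratio.

The nanomolar clone will enter the high-affinity arm and the micromolar clone the low-affinity arm, with no additional ranking on cells.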